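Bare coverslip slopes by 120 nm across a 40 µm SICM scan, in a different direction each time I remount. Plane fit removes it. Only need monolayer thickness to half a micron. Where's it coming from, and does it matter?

That's ordinary mounting tilt, about 0.17°, and it doesn't matter for your measurement. The coverslip seats slightly differently each time, which explains the changing direction. Even uncorrected, 120 nm is well inside your 500 nm tolerance.

When you measure the monolayer:

1. Include bare glass in each scan, ideally on both sides of the cells. If they're confluent, scratch a narrow gap and measure back from the damaged edge.
2. Fit the plane to the glass only, since including cells or flattening whole lines removes real thickness.
3. Take heights relative to that glass, and refit for each scan.

I'd only investigate if the slope starts changing between scans without remounting, which would suggest drift or a loose coverslip.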